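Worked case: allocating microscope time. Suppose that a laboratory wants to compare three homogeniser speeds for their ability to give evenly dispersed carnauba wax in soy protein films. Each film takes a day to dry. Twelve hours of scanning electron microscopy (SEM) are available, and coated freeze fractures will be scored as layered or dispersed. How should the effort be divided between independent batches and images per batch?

Before counting replicates, notice that the score concerns what each region contains, while the signal comes chiefly from how it is shaped. Repetition reduces random scatter. It cannot recover a distinction that the measurement fails to register, and may simply make a wrong answer look dependable.

If waxy and protein-rich zones break alike, all three speeds could score as dispersed in every batch, and the slowest would be adopted without justification. This is probably what goes wrong with candelilla wax in pea protein, where fractures can show globules and no strata although wax has partly migrated to both faces, the underside included. Whether soy and carnauba behave similarly has to be checked.

The schedule should therefore begin before emulsification, with Sudan III added to the wax. A reasonable start is three independent batches per speed, plus a lipid-free control. Section every film and examine it by differential interference contrast at about 200×, where enriched zones should appear as dyed bands. This uses none of the SEM booking. Then give each of the ten films about an hour of SEM, divided among the fracture, the air side and the underside, with several fields per face at 1000–2500×. Treat the batch as the replicate, and score it as dispersed only when its stained section and both faces agree.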